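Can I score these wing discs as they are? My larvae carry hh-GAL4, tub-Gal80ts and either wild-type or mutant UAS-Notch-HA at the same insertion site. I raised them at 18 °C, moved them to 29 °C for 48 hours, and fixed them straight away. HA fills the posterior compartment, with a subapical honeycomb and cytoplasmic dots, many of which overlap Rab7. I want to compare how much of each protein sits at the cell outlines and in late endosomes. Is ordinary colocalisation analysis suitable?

Yes, go ahead with the ordinary analysis.

The case needing different handling is a very brief release from Gal80ts. After about two hours, tagged Notch can already be visible in isolated cells, but it is still in endoplasmic reticulum puncta around the nucleus. People can overlook those cells or misread the puncta as endosomes.

Your larvae spent 48 hours at 29 °C. That is ample time for expression to spread through the compartment and for Notch to reach the membrane and be internalised. The honeycomb is expected, and dots carrying Rab7 can reasonably be read as late endosomes.

1. Stain both genotypes together and image them with identical settings, avoiding saturation. Check single-label controls for bleed-through.
2. Collect stacks covering the height of the epithelium in comparable regions of the posterior pouch.
3. Estimate HA background from the anterior compartment of each disc and subtract it.
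4. Outline the subapical cell borders, preferably with an independent junctional marker, and measure HA within that mask.
5. Make a second mask from the Rab7 channel and measure HA there. Work in individual optical sections or in three dimensions, because projections create false overlaps. Leave Rab7-negative dots unassigned unless another marker identifies them.
6. Divide each measurement by total HA in the same volume, so that overall expression differences do not dominate the comparison.
7. Compare genotypes using discs from separate larvae as replicates, ideally with the labels hidden during scoring.

Report the result as the distribution of accumulated, overexpressed protein. It will not tell you transport rates, but you asked where the two proteins sit, and your existing samples suit that question.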